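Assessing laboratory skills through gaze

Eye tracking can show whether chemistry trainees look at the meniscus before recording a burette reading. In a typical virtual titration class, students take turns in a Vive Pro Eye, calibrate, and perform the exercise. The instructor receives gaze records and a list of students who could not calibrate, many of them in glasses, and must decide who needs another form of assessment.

Taking that list at face value would label trackable students untrackable. At each handover, eyeglass frames can sweep the headset's lower rubber flaps over its infrared light sources, sometimes leaving the display unobstructed.

Switch the headset on ahead of class to limit fogging. For every student, bend the flaps downward, clear of the lenses, check their position once the headset is seated, and then calibrate. Practical experience, rather than controlled testing, suggests this usually succeeds. Gaze measured through glasses remains less accurate and less precise, so verify with known targets that it can resolve the meniscus region before grading.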